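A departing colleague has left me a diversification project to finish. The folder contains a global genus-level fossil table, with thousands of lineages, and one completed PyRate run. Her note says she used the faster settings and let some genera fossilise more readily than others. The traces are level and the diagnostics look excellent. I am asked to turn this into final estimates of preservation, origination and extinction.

Her command line is the first thing to read. If it combines Gibbs sampling with -mG (Gamma preservation heterogeneity), this lone run cannot be trusted. Another replicate could look equally healthy at quite different preservation rates, or this chain could jump much later. Poor mixing is the suspected reason, though the evidence is limited to some large marine datasets.

I'll start again, keeping Gibbs and removing -mG, because the simpler model gives nearly the same answers as standard Metropolis-Hastings.

1. I'll retain occurrences outside both interval limits and randomise ages by collection ten times.
2. After -PPmodeltest, I'll run each replicate with -pP 1.5 0 for 10 million iterations, discard 10%, and continue until all effective sample sizes top 200.
3. I'll plot all ten preservation curves together. Merging discordant ones would pass off stuck chains as dating uncertainty.
4. I'll check both samplers against the one-to-one line on a subset.
5. To recover resolution in diversification, I'll export mean times with -ginput, run LiteRate for an initial 200 million iterations, and combine converged runs after burn-in.

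The paper will acknowledge that genera share preservation rates in this model.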